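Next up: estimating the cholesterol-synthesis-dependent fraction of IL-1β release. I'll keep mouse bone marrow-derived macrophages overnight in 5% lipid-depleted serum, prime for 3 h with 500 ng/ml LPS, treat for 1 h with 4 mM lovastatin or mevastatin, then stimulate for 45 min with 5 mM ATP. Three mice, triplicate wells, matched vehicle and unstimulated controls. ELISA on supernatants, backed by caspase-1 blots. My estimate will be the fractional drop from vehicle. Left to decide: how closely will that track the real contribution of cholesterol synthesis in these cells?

The concentration is the first number I would check. At 4 mM you are adding about 1.6 mg/ml of statin, whereas the lactone forms dissolve in water only at roughly micromolar levels. Cellular cholesterol synthesis is largely blocked by about 1–10 µM, so you are hundreds of times beyond saturation. Even 40 µM might be tolerated briefly, but at 4 mM I would expect precipitate and membrane injury, and the more soluble hydroxy acids would probably be toxic too. A 100 mM stock would also bring 4% solvent. Injury could suppress the ATP response, while particles or lysis could raise the ELISA signal. Matched vehicle reproduces neither drug effect, and caspase-1 blots cannot identify the cause.

Timing is a separate limit. Cholesterol pools turn over across many hours to days, so 105 minutes of inhibition probably removes only a few percent of the total. The small endoplasmic reticulum pool could respond faster after lipid depletion, but that needs demonstrating. Statins also cut off isoprenoids, and lost prenylation can increase IL-1β release, particularly with longer treatment.

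As written, your fractional drop will not usefully track cholesterol synthesis and will most likely reflect overdose. Check whether 4 or 40 µM was intended, then titrate activated statin over roughly 1–40 µM, checking for precipitate and measuring LDH release before ATP. Count only the suppression that occurs in intact cells and is reversed by both mevalonate and cholesterol add-back, and report it as the fraction sensitive to acute synthesis inhibition.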